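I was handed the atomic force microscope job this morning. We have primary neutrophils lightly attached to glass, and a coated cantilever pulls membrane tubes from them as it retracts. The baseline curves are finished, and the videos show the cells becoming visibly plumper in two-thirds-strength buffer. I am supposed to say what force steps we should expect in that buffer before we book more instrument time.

Each step arises when a tether lets go, and its height reflects apparent membrane tension. Plumper need not mean tighter, because folds can apparently supply area at nearly constant tension. Even at 1.5 times the volume, I need only 1.5^(2/3) ≈ 1.3 times the area, and neutrophils can roughly double theirs. I will therefore predict unchanged steps. Reports vary between labs, so I will check the same cells before and after dilution, alongside an isotonic sham, before calling this a high-tension condition.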